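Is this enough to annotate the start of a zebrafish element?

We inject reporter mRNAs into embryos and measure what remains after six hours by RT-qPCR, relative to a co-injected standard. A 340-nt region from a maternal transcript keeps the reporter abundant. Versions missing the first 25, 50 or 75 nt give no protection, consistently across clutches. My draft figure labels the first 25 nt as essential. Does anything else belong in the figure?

Add deeper deletions before using that label. Suppose the first 110 nt form a dispensable hairpin. Each of your cuts would leave a piece of it that might pair with the real element and switch it off. Deleting all 110 nt could then restore protection. Agreement across clutches cannot exclude this, because every clutch received the same RNAs.

Predict or probe the fold, find where the first domain ends, and start several constructs just downstream, 5–10 nt apart. Merely moving a cut out of a stem may not help. If no fold is convincing, work across the region in steps of 20–25 nt, continuing through failures.

Subtract the no-element value from each measurement and divide by the similarly corrected full-length value. Annotate the start from the shortest construct that reproducibly clears a cutoff based on control scatter, preferably with active neighbors. Longer inactive constructs do not overrule it. Finish when further cuts, including removal of the next whole domain, all fail.

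Such rebounds are thinly documented and their cause is unsettled. If protection never returns, keep your current boundary.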